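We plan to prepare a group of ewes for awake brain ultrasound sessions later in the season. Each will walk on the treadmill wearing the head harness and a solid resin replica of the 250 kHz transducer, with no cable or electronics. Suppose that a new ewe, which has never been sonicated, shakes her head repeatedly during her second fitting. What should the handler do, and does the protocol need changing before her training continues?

Check the fit and carry on with acclimation. Most awake ewes do shake their heads or move suddenly when given 250 kHz ultrasound at intensities like those used under anesthesia, and that calls for a lower dose. This ewe is wearing a resin replica, so she is receiving no dose to lower.

1. Stop the belt and remove the harness. Look for rubbing, trapped wool or a folded ear, since these are easy to put right.
2. Refit the straps and center the replica, because a loose or unbalanced load shifts as she walks.
3. Resume with a short period of standing and a feed reward, so that she can get used to the weight before moving.
4. Lengthen the sessions as she settles, and add walking. Record her behavior each time, so that the next handler knows where to begin.
5. Leave the ultrasound settings as written, because this behavior tells you nothing about them. Continue ordinary harness training until she walks calmly, and then book her first session with a live transducer.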